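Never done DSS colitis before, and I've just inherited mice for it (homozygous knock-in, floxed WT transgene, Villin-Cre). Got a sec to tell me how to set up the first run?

Start with a small dose-finding pilot, because severity varies with DSS lot and facility.

- Compare co-housed homozygous and heterozygous transgene carriers, each with and without Cre. Cre-negative heterozygotes are your default control, since a transgene that keeps homozygotes healthy may not fully protect an injured gut.
- Use mice aged 8 to 12 weeks, of one sex, with three or four per genotype per dose.
- Try 1.5% and 2.5% DSS (36 to 50 kDa) in drinking water for five days, assuming C57BL/6, then plain water until day 10. Replace it every two days and keep water-only controls.
- Record weight, stool consistency and bleeding daily. Follow your approved endpoints, commonly 20% weight loss.
- Collect colons for length, Swiss-roll histology and RNA, and confirm deletion in colonic epithelium.

For the main run, pick the dose giving controls 5 to 10% weight loss, use eight to ten per group, and collect before the most sensitive group deteriorates. If disease is too mild, extend DSS to seven days. Use Cre-negative homozygotes as controls only if they match heterozygotes on DSS, or you'll understate the effect. If they fare worse, blot colonic epithelium against mice without the transgene, since abundant mRNA can yield little protein.

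Buy one DSS lot for everything, disconnect automatic watering, and genotype for the deleted allele, since Villin-Cre can recombine in the germline. Clean up RNA with lithium chloride, because DSS inhibits RT-qPCR.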